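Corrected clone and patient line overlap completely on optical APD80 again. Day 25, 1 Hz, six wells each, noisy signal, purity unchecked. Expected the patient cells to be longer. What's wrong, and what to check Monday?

My best bet is that noise is hiding the difference, with immature or mixed cultures next. At day 25, the affected current may still be small.

On Monday, inspect the raw traces for 1:1 capture and motion artefacts. Record at 37 °C, average 10 to 20 beats, and use about 5 to 10 µM blebbistatin if movement distorts repolarisation. Add 30 to 100 nM E-4031 to a few wells. If they don't clearly lengthen, fix the assay first. Run cTnT flow cytometry on sister wells, aiming for over 80% in both lines, and resequence both to exclude a swap.

If those pass, repeat at day 40 to 50 across three differentiations, with slower pacing for hERG or SCN5A variants, or isoprenaline for KCNQ1. For a hERG gating variant, also compare spontaneous beats at similar cycle lengths, since pacing may hide a small difference by pre-empting late diastolic depolarisation. Patch clamp is the fallback.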